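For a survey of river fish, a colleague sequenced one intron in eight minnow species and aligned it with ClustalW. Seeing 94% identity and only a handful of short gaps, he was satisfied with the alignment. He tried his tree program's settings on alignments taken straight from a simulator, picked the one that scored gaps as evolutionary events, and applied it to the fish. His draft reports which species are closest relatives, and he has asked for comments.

His check skipped the aligner, so it flattered the indel model. Simulator columns are truly homologous, whereas ClustalW merges some unrelated bases and forces the model into false histories. High identity is no safeguard, and the topological gain can become a small deficit. He should degap the simulated sequences, realign them exactly as he did the minnows, and compare the settings on those files. Meanwhile, gaps as missing is the better default for naming relatives, though only narrowly. Relative branch lengths deserve their own comparison, because there his chosen model may still win.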